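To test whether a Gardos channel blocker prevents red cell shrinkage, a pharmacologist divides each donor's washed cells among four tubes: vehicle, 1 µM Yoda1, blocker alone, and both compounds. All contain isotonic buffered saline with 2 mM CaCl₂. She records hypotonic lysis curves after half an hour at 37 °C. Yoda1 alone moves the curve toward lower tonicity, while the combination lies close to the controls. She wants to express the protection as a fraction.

Each curve arises because a red cell swells in dilute saline until its membrane can enclose no more volume. A cell that has already lost potassium and water reaches that limit at a lower tonicity. The fitted midpoint, C50, thus tracks hydration at the moment of sampling.

Protection can be measured only after the unblocked response has developed. That becomes a concern in RPMI/Albumax, where 1 µM Yoda1 needs some 6 hours to produce a detectable shift and early curves would coincide with or without a blocker. These incubations used saline with 2 mM calcium, in which the response appears within 30 minutes, as her Yoda1 tube confirms. Her endpoint is sound.

Define the full response as A = C50(Yoda1) − C50(vehicle). The response remaining under blockade is B = C50(both) − C50(blocker), which removes any effect of the blocker itself. The fraction of the shift prevented is then 1 − B/A. She should calculate this for each donor and interpret values near one as almost complete protection.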